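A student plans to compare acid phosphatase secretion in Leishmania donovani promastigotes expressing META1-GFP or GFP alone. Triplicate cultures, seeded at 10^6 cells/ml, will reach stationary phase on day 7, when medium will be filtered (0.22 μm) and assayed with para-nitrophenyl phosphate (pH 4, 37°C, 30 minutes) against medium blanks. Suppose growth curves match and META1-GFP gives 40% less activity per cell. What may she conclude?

I'll follow the enzyme from the cell to the absorbance reading. It is made in the endoplasmic reticulum, glycosylated in the Golgi and released through the flagellar pocket, then accumulates in the medium over the week. Matching growth curves mean that both lines have had about the same number of cells secreting for the same time, so dividing by cell number is fair.

Could enzyme also arrive from dying cells? Some lysis is likely by day 7. To create this difference, however, leakage would have to supply at least 40% of the control activity and be largely absent from the META1-GFP cultures. L. donovani promastigotes secrete acid phosphatase abundantly, while much of their cell-associated activity is membrane-bound and would mostly leave with the cells and large debris. The matching curves also give no hint of extra death in the controls. Similar leakage in both lines would dilute a true difference, so I don't think lysis explains this one.

Next comes the filter. The secreted enzyme of this species is soluble and should pass through, with any small adsorptive loss shared by both lines. Medium blanks remove background phosphatase and colour, and nitrophenol, read after the usual alkaline stop, reports activity within the linear range.

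That leaves enzyme that never reached the medium. She isn't measuring what stays inside, so lower output could reflect slower export or less active enzyme being made. This limits the mechanism she can claim, but leaves the measured difference intact.

She may conclude that expressing META1-GFP lowers secreted acid phosphatase activity per cell by about 40% relative to GFP alone, consistent with META1 influencing secretion. To claim that export itself is inhibited, she should also assay the cell pellets and look for retained enzyme, using tartrate sensitivity to distinguish the secretory form from the resistant surface form.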